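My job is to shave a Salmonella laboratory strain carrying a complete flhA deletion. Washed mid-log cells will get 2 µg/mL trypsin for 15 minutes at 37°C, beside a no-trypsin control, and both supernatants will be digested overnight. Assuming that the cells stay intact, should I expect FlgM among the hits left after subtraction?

I'm subtracting untreated live cells from treated ones, which misleads if treatment also changes the release or recovery of background material. With flagellated Salmonella, soluble FlgM can turn up only in the shaved tube and be mistaken for a surface protein. Nobody knows why, but the pattern depends on working flagellar export.

FlhA is an essential part of the export gate, and this strain has none. FlgM stays in the cytoplasm, beyond the reach of trypsin, and no filament is built.

So I expect little or no FlgM or flagellin in either tube. I'll digest both supernatants for about 20 hours and subtract as planned, with no added controls for FlgM export.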